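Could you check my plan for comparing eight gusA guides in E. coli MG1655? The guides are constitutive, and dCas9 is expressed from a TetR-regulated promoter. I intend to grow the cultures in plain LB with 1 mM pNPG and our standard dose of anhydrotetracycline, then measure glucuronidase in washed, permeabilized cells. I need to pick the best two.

GusA activity reflects the sugars in the medium as well as guide strength. When dCas9 is driven by pBAD, 0.2% arabinose can itself suppress gusA, so it is better to start uninduced and rely on leakage. Your inducer is anhydrotetracycline, which is not a carbon source and does not cause catabolite repression.

Go ahead and induce at your standard dose. Treat a no-guide strain identically, normalize each linear reaction rate to OD600, and divide the control's activity by each guide's activity. Keep the two with the largest reproducible ratios.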